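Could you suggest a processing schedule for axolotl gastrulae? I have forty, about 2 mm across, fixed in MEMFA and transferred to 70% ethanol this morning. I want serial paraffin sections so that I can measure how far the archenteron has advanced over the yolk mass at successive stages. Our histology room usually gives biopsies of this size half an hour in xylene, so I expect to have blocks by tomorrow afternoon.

Allow another night, and spend it in xylene. Half an hour suits many small biopsies, and long clearing has a reputation for making tissue brittle. However, yolky early Xenopus embryos are reported to cut better after overnight clearing, and yours are also packed with yolk. Dense yolk may release alcohol slowly, so that a short bath leaves enough behind to keep wax out. A crumbled yolk mass would take the archenteron floor with it.

Complete 24 hours in 70% ethanol, then give one hour in absolute ethanol and one in absolute isopropanol. **Leave the embryos in pure xylene for 12–16 hours** at room temperature. Next morning, infiltrate with paraffin for one hour at 65°C, embed, and cut at 8–10 μm.

The evidence is one laboratory's qualitative experience with Xenopus, and the explanation is untested, so try spare axolotl embryos first. Give half the short bath and half the overnight one, change nothing else, and compare the fraction of intact sections per embryo. If centres are soft, check dehydration, clearing and infiltration before reducing the xylene time.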